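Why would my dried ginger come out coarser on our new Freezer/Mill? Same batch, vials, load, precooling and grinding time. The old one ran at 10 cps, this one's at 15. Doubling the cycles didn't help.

The higher rate is the likeliest cause, so set the new mill to 10 cps. The impactor is driven back and forth magnetically, and at 15 cps it may not have time to cross the loaded vial before the field reverses. You then get more strokes but weaker blows, which would explain why extra cycles don't break the tough ginger fibers.

Run one vial at 10 and another at 15, using your original time and load. Size them together, alongside some powder from the old mill if you have it. If 10 helps but doesn't quite match, try 8 and 12, since settings don't always transfer exactly between models.

If rate makes no difference, check the cooling and the vial's fit. The same precooling time only works if the nitrogen reaches the proper level, and a warm mill boils off much of its first fill, so top up before starting. Make sure the vial is fully seated in the correct holder, and listen for a sharp, regular rattle.

Also consider whether the ginger has picked up moisture or the powder is clumping. If brief sonication in isopropanol brings the size down, it's clumping, so redry the ginger and let vials reach room temperature before opening.

Should it stay coarse even at half the load, ask the supplier to check the coil and drive.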